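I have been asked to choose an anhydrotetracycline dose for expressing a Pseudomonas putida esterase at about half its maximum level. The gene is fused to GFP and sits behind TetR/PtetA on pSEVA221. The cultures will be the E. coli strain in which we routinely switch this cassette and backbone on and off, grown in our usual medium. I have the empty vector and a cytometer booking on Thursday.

Can I count on having a dose response to work with? I would doubt it if the plasmid were going into P. putida. There, a TetR/PtetA cassette that behaves well in E. coli can be almost fully on without inducer, even at low copy. The evidence is narrow and other labs' Tet results are mixed, so such a move needs its own test of the exact construct.

Here, though, only the esterase gene comes from Pseudomonas. The regulator stays in the host, backbone and medium where we know it works, so an ordinary titration is right.

I will split an exponential culture across zero inducer and a twofold dilution series running down from our usual full dose. Empty-vector cells will provide the autofluorescence. After our standard induction time, I will record median fluorescence, subtract the empty-vector median and plot the result against dose. Then I will pick the concentration giving half the plateau signal, repeat it with independent cultures and confirm that the fusion has esterase activity.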